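It is easy to read an unstained brain section as free of metal, given how sensitive the stain called autometallography is. Vaporising the neighbouring section into a mass spectrometer, however, often reveals silver, mercury or bismuth. The metal is probably in chemical forms that the stain cannot develop.

Similarly, a pig swab that fails with "universal" influenza typing primers may be dismissed as holding too little virus. Such failures occur even in rich samples, probably because primers validated largely on bird viruses fit swine lineages badly. Each method covers a narrower range of forms than its user supposes.

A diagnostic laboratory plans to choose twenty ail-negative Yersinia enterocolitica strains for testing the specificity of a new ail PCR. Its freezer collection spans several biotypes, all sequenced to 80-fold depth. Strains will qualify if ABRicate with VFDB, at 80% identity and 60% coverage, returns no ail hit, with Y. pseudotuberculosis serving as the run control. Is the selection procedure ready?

Membership of this panel depends on silence from a detector checked only against another species, and unrecognised variants are just as silent as missing genes. The database search takes the place of the stain or primers, the control that of the bird viruses, and the freezer strains that of the swine lineages. Carriers could enter the negative panel, where a good PCR would amplify them and be rejected for giving false positives.

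The procedure needs revising. At these thresholds, VFDB screening can leave every ail-bearing Y. enterocolitica unflagged, although it finds the Y. pseudotuberculosis gene and other virulence markers. Reference divergence is the likely, but untested, explanation. Unlike the brain sections, these samples need no second instrument, since the existing sequences can be searched again. First run a known Y. enterocolitica carrier under identical settings, and disregard the screen's negatives if it fails. Then annotate each proposed strain with Bakta, align any candidates to same-species ail, and admit only strains that remain negative.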